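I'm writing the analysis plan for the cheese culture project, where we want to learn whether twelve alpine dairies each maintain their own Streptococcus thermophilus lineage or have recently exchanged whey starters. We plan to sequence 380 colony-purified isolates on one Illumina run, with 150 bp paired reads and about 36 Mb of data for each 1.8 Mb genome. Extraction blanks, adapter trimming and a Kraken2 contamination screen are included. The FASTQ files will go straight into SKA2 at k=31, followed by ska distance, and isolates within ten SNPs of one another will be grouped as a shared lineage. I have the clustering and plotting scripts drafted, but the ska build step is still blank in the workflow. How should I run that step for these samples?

Your 36 Mb per isolate gives 20-fold base coverage, but SKA2 counts whole 31-mers. A 150 bp read holds 120 of those, bringing effective coverage to 16. Trimming and quality filtering remove good sequence along with errors, since under strict filtering one poor base disqualifies every k-mer spanning it. I would expect about 12 in a typical isolate and perhaps 8 in the weaker libraries of a 380-sample pool.

That matters because the default minimum count for reads is five. With ideal random sampling, this discards about 1% of true k-mers at a depth of 12 and 10% at a depth of 8, and uneven coverage will make it worse. A SNP is counted only when both isolates retain the site, so two weak libraries that are twelve SNPs apart could appear to be nine or ten apart. The risk is a false link between dairies.

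Lowering the count to three cuts the loss at a depth of 8 to about 1.4%. It should admit few errors, since the same wrong base must appear three times at good quality, whereas two matching errors are much more common. Sharing a run allows some index hopping, but at this depth it should almost never supply three copies of a foreign allele. Colony purification makes strain mixtures unlikely, and your blanks and Kraken2 screen cover outside contamination.

I am fairly confident that three is the right setting. Make a tab-separated file with one line per isolate, giving its name and its two trimmed FASTQ paths, and run `ska build -f samples.tsv -k 31 --min-count 3 --min-qual 20 --qual-filter strict --threads 8 -o dairies`. Before calculating distances, check the per-sample k-mer counts with `ska nk`, and hold back for resequencing any isolate well below the roughly 1.7 to 1.8 million expected.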